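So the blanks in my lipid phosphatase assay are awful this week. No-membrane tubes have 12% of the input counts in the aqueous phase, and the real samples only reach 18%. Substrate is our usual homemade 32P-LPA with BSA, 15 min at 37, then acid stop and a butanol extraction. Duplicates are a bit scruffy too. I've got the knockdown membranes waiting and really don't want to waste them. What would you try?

Keep the knockdown membranes frozen for now. With scruffy duplicates as well as a high blank, my first suspect is intact LPA getting into your aqueous sample. Butanol is the upper phase, so you pipette through the hot layer, and BSA holds LPA in the water and at the interface, especially if the acid is weak. The other main candidate is free 32P-phosphate or leftover ATP in the substrate, which becomes the favourite if this began with a new batch or the stock is getting old.

You can separate these in an hour without membranes. Take the aqueous phase from a blank and re-extract it with fresh water-saturated butanol. If most counts leave, it's carryover. If they stay, you have water-soluble label, which TLC of the stock should confirm as counts at the origin. Alongside, compare blanks stopped at zero and 15 minutes, with and without BSA. A rise with time points to phosphatase in the BSA or buffer, so remake both, using a different lot of fatty acid-free BSA. A BSA effect already present at zero means it's retaining LPA.

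For carryover, make fresh acid and check that the stopped mix is at pH 2 or below. Vortex hard, spin for five minutes, remove the butanol and wash twice more, then sample a fixed volume with a fresh tip, clear of the interface. If it stays messy, switch to acidified chloroform/methanol, which puts the aqueous phase on top.

For dirty substrate, take the stock into butanol and wash it two or three times with butanol-saturated dilute acid, or repurify it by TLC. Make a new batch if the background returns quickly.

I'd want blanks below about 2% with tight triplicates, then a trial with control membranes, before thawing the knockdowns. Your net conversion of 6% suggests the enzyme is working and will be easy to measure over a clean blank. Keep conversion under about 15 to 20% so that substrate depletion doesn't hide the knockdown.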